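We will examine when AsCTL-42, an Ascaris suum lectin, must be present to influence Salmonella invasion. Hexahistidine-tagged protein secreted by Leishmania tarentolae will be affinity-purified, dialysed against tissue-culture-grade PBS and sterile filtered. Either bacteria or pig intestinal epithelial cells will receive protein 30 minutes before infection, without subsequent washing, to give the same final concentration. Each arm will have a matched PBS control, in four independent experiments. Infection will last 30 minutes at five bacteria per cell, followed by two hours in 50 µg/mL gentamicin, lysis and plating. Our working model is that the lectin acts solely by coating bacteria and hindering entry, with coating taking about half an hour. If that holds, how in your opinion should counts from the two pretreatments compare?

Let's draw two timelines. With bacterial pretreatment, the bacteria are already coated when they meet the epithelium. With cell pretreatment, they arrive bare, but nothing has been washed away, so they start acquiring lectin immediately. Could that make the arms identical? Coating would have to be nearly complete before much entry occurred. Salmonella can enter within minutes, and our model has coating take the whole infection period, so early invaders should escape much of the inhibition. If coating and entry both proceed steadily, we get roughly half the full effect.

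Next we ask what differs besides the head start. Bacteria held for half an hour may change in number or invasiveness, but their matched PBS control undergoes the same wait, so normalising within each arm handles that. What may not cancel is the incubation itself: lectin could be more concentrated before the inoculum is diluted, which would strengthen the expected difference. Conversely, a calcium-dependent lectin could bind poorly in calcium-free PBS. Pretreating in ordinary infection medium supplies calcium, and our premise is that coating does occur.

Endotoxin would not cancel against PBS either, and pretreated cells would see it for longer. However, Leishmania makes no lipopolysaccharide, so we would need substantial incidental contamination, enough to alter entry within an hour in cells that also encounter Salmonella's own lipopolysaccharide. That is unlikely to drive the comparison.

If our model holds, we expect the fewest colonies after bacterial pretreatment and a weaker reduction after cell pretreatment, each relative to its own control. As a rough illustration, if precoating leaves 40% of control counts, cell pretreatment might leave about 70%, or closer to 100% if most entry happens early. A partial reduction in that arm would therefore fit our model without requiring any action on the epithelial cells.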